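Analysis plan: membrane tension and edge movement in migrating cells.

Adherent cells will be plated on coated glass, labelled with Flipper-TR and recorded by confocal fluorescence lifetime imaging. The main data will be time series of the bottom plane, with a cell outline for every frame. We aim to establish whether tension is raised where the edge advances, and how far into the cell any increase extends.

Membrane adhered to glass has a Flipper-TR lifetime about 0.25 ns shorter than free membrane. Because the bottom slice includes free membrane rising at the outline, a 1–2 µm rim of high lifetime is expected regardless of actin activity, even at still or retracting edges. Edge-minus-interior values would count this as protrusive tension. Our primary outcome will therefore be the decline beyond the rim, judged against actin-arrested cells.

1. We will add a plane about 3 µm higher and segment its plasma membrane to measure our own top-bottom difference.
2. Edge sectors will be classed as advancing above +0.2 µm/min, retracting below −0.2 µm/min, and otherwise quiet.
3. Lifetime will be binned by distance d from the outline, to at least 10 µm where possible. A reference at 5 µm would still lie inside a protrusion's gradient.
4. We will repeat the measurements after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The point where this profile flattens will define the rim width.
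5. We will calculate Δτ(d) = τ_untreated(d) − τ_arrested(d), matching cell shapes with micropatterns where possible. The subtraction is less well established for freely moving cells.
6. Classes will be compared by slope and absolute lifetime beyond the rim. Wherever a matched control is lacking, fits will exclude the outer 2 µm.

Advancing sectors should decline roughly linearly over about 10 µm, although slow cell lines may give weaker gradients. Retracting sectors should drop to a low plateau. Quiet sectors should show mainly the rim, but this is an inference that we will check, scoring ruffling sectors separately.

Arrest should remove the long slope while sparing the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the gradient. Results will remain in nanoseconds, since lipid composition also affects lifetime and conversion to tension requires calibration for each cell type.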